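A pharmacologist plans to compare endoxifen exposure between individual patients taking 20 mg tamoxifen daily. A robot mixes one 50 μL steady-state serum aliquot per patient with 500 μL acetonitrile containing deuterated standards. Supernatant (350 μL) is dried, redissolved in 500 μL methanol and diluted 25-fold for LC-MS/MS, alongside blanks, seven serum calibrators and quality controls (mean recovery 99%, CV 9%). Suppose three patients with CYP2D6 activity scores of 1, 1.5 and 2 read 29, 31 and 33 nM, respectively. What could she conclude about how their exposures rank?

Protein precipitation with deuterated standards is normally validated on spiked serum or plasma. It relies on the analyte being released from protein and on the standard sharing its losses and ion suppression. Patient serum should meet those conditions, since ten volumes of acetonitrile release bound endoxifen and the calibrators have a matching matrix. Differences in extraction between patients are therefore unlikely to matter much.

Ranking individuals also relies on their concentrations being far apart relative to the assay's scatter. That often holds when poor metabolisers are compared with normal ones, because endoxifen can differ severalfold. It does not hold for these samples. The 99% recovery shows that the assay is right on average, but a 9% CV gives each reading near 31 nM a standard deviation of about 2.8 nM. The difference between two independent readings has a standard deviation of about 3.9 nM, so a gap of roughly 8 nM is needed for 95% confidence. The observed gaps are 2, 2 and 4 nM. Three aliquots of the same serum would span nearly 5 nM on average.

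Precision within one batch might be better than 9%, but the CV would have to be about 4.5% to distinguish even the extremes, and about 2% to distinguish neighbours. Agreement with the CYP2D6 scores adds little. Three identical samples would fall in that order one time in six, and real concentrations overlap widely between these activity groups.

She could conclude that all three patients have similar exposures, around 30 nM, and that these measurements cannot establish their order. Resolving 2 nM gaps would take roughly 15 or more independently prepared aliquots per patient, and repeat blood draws would still be needed to show that the order persists from day to day.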